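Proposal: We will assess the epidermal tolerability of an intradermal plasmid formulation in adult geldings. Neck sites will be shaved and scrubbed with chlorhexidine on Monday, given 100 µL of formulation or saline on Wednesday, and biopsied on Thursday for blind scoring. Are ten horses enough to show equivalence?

Review: Your only baseline undergoes a substantial procedure. When that procedure produces the outcome being scored, treatment differences shrink, whatever the sample size. Mouse geneticists meet this when DNA inserted to allow later deletion of a gene has already disabled it, so deletion seems harmless.

Here the prior damage comes from preparation. Shaved, scrubbed horse skin can have microscopic ulcers and dermatitis days later while looking normal, so an irritant formulation could pass as equivalent to saline.

Before fixing numbers, take pilot biopsies of untouched and prepared, uninjected skin on your schedule. Consider gentle clipping, with shaving postponed until just before biopsy, and pilot that too, since it is untested. Calculate numbers from the background you find, and make no epidermal safety claim against ulcerated controls.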